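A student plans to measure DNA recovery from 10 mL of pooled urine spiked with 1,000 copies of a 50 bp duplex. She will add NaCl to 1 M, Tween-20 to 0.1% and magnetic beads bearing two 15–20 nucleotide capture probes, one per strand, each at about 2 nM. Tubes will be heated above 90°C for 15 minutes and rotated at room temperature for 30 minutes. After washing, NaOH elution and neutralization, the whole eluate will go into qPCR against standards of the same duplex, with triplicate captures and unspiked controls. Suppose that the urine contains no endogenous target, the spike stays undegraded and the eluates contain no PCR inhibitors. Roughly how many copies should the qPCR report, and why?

Let's count strands first. We start with 1,000 duplexes, which heating separates into 2,000 single strands. The standards are the same duplex, so each standard copy also supplies two amplifiable strands. Capturing only one strand would make perfect capture read as 500 copies, but here we have a probe for each. The eluate arrives single-stranded and the standard double-stranded, a difference that disappears at the first PCR denaturation. The factor of two really does cancel, and using the whole eluate leaves no aliquot correction.

Could the strands find each other again during cooling, given that the full duplex is more stable than a probe hybrid? We have 1,000 copies in 10 mL, or about 1.7 × 10⁻¹⁹ M of each strand, against 2 × 10⁻⁹ M of each probe. That is a ten-billion-fold probe excess. Taking a rough association constant of 10⁶ per molar per second in high salt, we get a reannealing time above a hundred thousand years, while probe binding takes around eight minutes. Reannealing is negligible.

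What doesn't cancel is physical loss, since the standards skip capture and washing, but that is what she wants to measure. Thirty minutes allows roughly three to four binding time constants on our estimate, or about 97% capture, although immobilized probes may be somewhat slower. Typical 15–20 base hybrids are stable at room temperature in 1 M salt, and NaOH releases them efficiently. A 50 bp target also has room for two non-overlapping probe sites, so the probes need not pair with each other.

We should therefore expect a reading approaching 1,000 copies, perhaps roughly 700–950 after ordinary capture and handling losses, with negative unspiked controls. Both strands are recovered and compared with a two-stranded standard, so she can divide the reported copies by 1,000 to obtain recovery, with no twofold correction.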